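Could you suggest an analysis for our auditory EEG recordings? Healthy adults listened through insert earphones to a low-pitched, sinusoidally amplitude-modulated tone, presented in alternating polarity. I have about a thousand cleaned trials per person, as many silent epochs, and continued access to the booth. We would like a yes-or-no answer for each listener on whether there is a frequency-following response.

Your tone contains the carrier and two sidebands, at the carrier plus and minus the modulation rate. Accept a response at any of them. Some healthy listeners show a detectable peak only at a sideband, so a carrier-only test would miss them.

1. Write down all three frequencies before viewing spectra, and discard any on a mains harmonic. This leaves K targets. Treat the envelope response at the modulation rate separately.
2. Average each polarity and subtract, because adding cancels your targets.
3. Fourier transform an unpadded window holding whole cycles of each target.
4. Divide each target's power by the mean of M neighboring bins, skipping mains harmonics and other response frequencies.
5. Compare each ratio with F(2, 2M). For every listener, declare a response if any target gives p below 0.05/K.
6. Run the same rule on your silent epochs to estimate false positives, and record with the tube clamped to check leakage.

Report which frequencies passed. If none did, review noise and trial count, then write "not detected," which does not establish impairment.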